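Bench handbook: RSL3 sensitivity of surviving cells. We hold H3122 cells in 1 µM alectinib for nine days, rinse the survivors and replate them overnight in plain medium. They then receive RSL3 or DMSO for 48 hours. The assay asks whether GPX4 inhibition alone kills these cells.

1. Lyse spare DMSO wells at dosing and readout, because ALK can remain suppressed after overnight washout, making RSL3 effectively a combination treatment.
2. Blot phosphorylated and total ALK beside untreated parental cells and survivors kept on alectinib, which define active and inhibited levels. Phospho-ERK cannot substitute, because bypass signalling can restore it.
3. Repeat for each cell line, since recovery timing is poorly established.
4. Claim killing "without concurrent ALK inhibition" only if both samples show recovery. Otherwise write "in inhibitor-free medium one day after washout" and add that suppression may persist.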